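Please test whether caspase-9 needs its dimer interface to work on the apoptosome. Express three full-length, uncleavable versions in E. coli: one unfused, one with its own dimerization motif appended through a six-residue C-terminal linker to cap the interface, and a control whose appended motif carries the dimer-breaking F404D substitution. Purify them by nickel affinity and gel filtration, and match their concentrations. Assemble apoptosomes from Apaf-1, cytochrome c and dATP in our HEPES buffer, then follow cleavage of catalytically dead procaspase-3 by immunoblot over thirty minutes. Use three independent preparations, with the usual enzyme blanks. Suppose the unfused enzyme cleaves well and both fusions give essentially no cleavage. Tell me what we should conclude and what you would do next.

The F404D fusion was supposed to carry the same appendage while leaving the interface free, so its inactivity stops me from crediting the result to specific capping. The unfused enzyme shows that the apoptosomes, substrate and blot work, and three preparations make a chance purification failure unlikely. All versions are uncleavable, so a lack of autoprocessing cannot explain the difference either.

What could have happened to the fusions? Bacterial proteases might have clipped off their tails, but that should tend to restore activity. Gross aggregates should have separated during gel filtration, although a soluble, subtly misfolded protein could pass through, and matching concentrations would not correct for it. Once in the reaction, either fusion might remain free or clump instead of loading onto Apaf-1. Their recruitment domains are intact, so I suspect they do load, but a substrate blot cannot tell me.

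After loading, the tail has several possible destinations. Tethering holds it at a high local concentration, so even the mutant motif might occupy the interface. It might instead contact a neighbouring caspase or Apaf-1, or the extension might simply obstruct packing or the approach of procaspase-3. To choose among these, I need to ask how much of the binding my control really removed. It keeps every motif residue but one, and the surface it faces is entirely normal. When F404D breaks a homodimer, both partners carry the defect and no linker holds them together. The substitution could therefore prevent dimerization yet leave a tethered cap mostly bound. Two inactive fusions remain compatible with specific capping, and I cannot yet call this an artifact.

The useful control would keep the extension while losing the whole pattern of contacts. I would make a scrambled tail with the same residues and six-residue linker, displacing the key side chains, and assay it on the full-length, uncleavable enzyme beside the existing proteins under identical conditions. If it cleaves like the unfused enzyme, the block is sequence specific, implicating the interface and suggesting that F404D still binds. If it is inactive, another scramble and a linker-only fusion would help separate accidental binding from damage caused by the extension.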